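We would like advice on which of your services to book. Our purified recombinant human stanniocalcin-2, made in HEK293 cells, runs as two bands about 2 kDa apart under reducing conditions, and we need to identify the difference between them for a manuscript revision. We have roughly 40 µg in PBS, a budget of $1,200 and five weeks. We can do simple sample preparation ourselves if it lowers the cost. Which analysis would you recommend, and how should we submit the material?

We recommend intact-mass LC-MS of the reduced protein, with and without PNGase F. A 2 kDa gap most likely reflects N-glycan occupancy or structure, and intact mass can also reveal clipping or phosphorylation.

1. Before booking, digest 2 µg with PNGase F under denaturing conditions and run it beside 2 µg of untreated protein. Include an enzyme-only lane, because PNGase F runs near stanniocalcin-2. If the bands merge, N-glycans explain the difference, which may already satisfy your reviewer. If they persist, exchange another 4 µg into phosphate-free buffer and compare PNGase F alone with PNGase F followed by lambda phosphatase, again with an enzyme-only lane. Merging suggests phosphorylation, which phosphatase alone can miss, possibly because glycans mask the shift or shield the phosphate.

2. For intact mass, submit two 8 µg aliquots, ideally at 0.5 mg/mL or above, in low-binding tubes on dry ice. Request reduction and desalting of both and detergent-free deglycosylation of one. Don't send your gel digest, because SDS and NP-40 interfere. Include the full construct sequence, tags, buffer details and gel image.

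3. Keep the remaining 16 to 20 µg for peptide mapping in case the spectra are too heterogeneous or you need the exact site. Run 5 to 10 µg, stain with colloidal Coomassie and excise each band separately. Request LC-MS/MS with semi-specific, glycopeptide and phosphorylation searches.

At typical academic rates, two intact runs and two band analyses may fit within $1,200, but get a quote covering both stages first. Aim to submit in week one, leaving time for the follow-up.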